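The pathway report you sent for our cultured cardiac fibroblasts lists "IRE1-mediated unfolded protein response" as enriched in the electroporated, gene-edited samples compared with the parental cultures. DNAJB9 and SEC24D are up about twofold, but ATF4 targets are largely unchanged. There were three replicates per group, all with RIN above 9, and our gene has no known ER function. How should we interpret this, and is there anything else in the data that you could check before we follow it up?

I'd read this as mild IRE1-XBP1 activation, more likely from the editing procedure or culture history than from losing your gene. DNAJB9 and SEC24D are both XBP1s targets, and flat ATF4 targets argue against severe ER stress. RNA quality isn't a concern, but a comparison with parental cells can't separate the edit from electroporation, selection or extra passages.

The most useful check in the existing reads is the fraction of XBP1 transcripts lacking the 26-nucleotide intron in each sample. I'd also check whether the enrichment rests on just those two genes or includes others such as EDEM1 and SEC61A1, and whether all three replicates agree.

Next I'd look at ACTA2, POSTN and COL1A1, because fibroblasts becoming myofibroblasts expand their secretory machinery and can give this pattern. Interferon-stimulated genes and p53 targets would point to a lingering response to delivery or cutting. It also matters whether the replicates were separate edits or three wells from one.

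If splicing is unchanged and few genes contribute, I wouldn't pursue it. Otherwise, compare parental, mock-electroporated and safe-harbour-edited cells with two independent guides, matched for passage, density and feeding, after at least a week's recovery. Measure spliced XBP1 and DNAJB9 by qPCR. An increase confined to both targeting guides would justify a rescue experiment.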